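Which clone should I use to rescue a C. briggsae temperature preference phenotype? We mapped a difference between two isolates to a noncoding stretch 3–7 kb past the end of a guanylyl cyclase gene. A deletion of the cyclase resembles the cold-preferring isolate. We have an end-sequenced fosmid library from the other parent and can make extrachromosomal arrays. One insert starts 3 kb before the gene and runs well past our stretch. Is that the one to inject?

Inject it as part of an overlapping set that extends far on both sides of the cyclase. Your cross shows where the parents differ in a way that matters. It says nothing about essential regulatory DNA that they share, which may lie tens of kilobases away. With only 3 kb upstream, your clone could contain the right gene and the right variant and still fail.

1. Confirm the gene with a second independent allele and complementation tests. Otherwise you cannot interpret a failed rescue.
2. Pick overlapping fosmids that together give roughly 25–40 kb on each side. Inserts are only about 35–40 kb, so expect to need two or three, which can recombine in the array. Keep the upstream side long. If your interval falls within a neighboring gene, include all of that gene.
3. Make this set your first injection, at about 10 ng/µL per fosmid with a fluorescent marker.
4. In parallel, make lines with each fosmid alone, a compact cyclase construct, and just the marker, since markers can alter behavior.
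5. Score at least three independent lines per mixture in at least three assays each. Treat any additional phenotypes separately, because correct expression in one tissue does not guarantee it in another.
6. If only the set rescues, trim from each end to find what is required. Also test the set with the cyclase disrupted, as so much DNA will carry other genes.
7. If nothing rescues, widen the span or try complex genomic carrier DNA before abandoning your candidate.

The suggested distances come from one C. elegans locus and are not known minimums, so your trimming may show that one flank is dispensable. Success also would not prove that distant enhancers exist, because extra DNA might simply protect against silencing. Finally, do not identify the responsible neurons from a reporter that cannot rescue temperature preference.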